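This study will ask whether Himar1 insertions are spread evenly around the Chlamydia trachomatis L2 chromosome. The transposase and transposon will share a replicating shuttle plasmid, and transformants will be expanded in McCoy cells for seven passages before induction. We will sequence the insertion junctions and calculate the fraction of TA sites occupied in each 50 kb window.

**Construct.** Libraries will be made with Himar1 E137K, leaving Q131 unchanged, under the tet promoter and riboswitch A. Although C9 would seem to promise fuller coverage, its transformants are lost after roughly four to six selective passages in at least one strain of this species, with no inducer present. Our schedule requires seven. E137K transformants withstand passage and yield insertions.

**Eligibility.** Three independent lines will be carried uninduced through the whole schedule under backbone-marker selection. Their inclusion counts will be compared at each passage with those of a healthy empty-vector control. A decline confined to the transposase lines will trigger a repeat with a weaker enzyme.

**Induction.** Cultures will receive 2 mM theophylline and 10 ng/ml anhydrotetracycline at 24 hours post-infection. We will require more distinct chromosomal sites than in matched untreated cultures.

**Primary analysis.** Each site will count once per library, and window occupancy will be compared with random placement among available TA sites. Only libraries from E137K lines meeting both the growth and induction criteria will enter this comparison.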